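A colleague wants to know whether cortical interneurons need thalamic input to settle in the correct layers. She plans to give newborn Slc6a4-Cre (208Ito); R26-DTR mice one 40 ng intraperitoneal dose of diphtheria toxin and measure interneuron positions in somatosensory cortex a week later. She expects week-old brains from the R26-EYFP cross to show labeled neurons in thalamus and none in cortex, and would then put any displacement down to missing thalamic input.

A reporter image records what fluoresces on the day of fixation, whereas the lesion begins on the day of injection. This driver faintly marks layer 6 at birth. A week later the mark has vanished, and ablated pups lack about half their Tbr1-positive layer 6 neurons. Displaced interneurons could therefore reflect either injury. She should image newborn reporter brains too, count each population labeled at either age, and express each count as a percentage of that in toxin-treated Cre-negative pups. The claim about thalamic input should wait until each lesion has been tested separately.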